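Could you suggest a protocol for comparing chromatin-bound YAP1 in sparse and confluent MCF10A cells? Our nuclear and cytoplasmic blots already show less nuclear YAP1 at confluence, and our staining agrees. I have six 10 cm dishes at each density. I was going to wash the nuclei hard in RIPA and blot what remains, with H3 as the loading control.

Keep your localization result, since ordinary fractionation backed by staining answers that question. Hard washing, however, can remove bound YAP1 and erase your density difference without disturbing H3.

Secure the complexes while the cells are intact. Rinse each dish, then add 6 mL of fresh 1 mM DSP, a reducible protein crosslinker, in PBS for 30 minutes at room temperature. Quench with 180 µL of 1 M Tris pH 8.0 for 15 minutes and rinse three times.

Lyse in reductant-free detergent buffer containing 6 M guanidine hydrochloride, protease inhibitors and RNase. Pellet at 15,000 × g for 10 minutes at 4°C and rinse five times with PBS. Sonicate in LDS buffer with DTT, heat at 70°C for 10 minutes and load equal cell equivalents.

YAP1 should persist while actin largely disappears. Release from an unreduced pellet by micrococcal nuclease would support chromatin binding, though you should expect only about half to come out. Not every lab sees major washout, and nobody knows why, so include uncrosslinked dishes at both densities and compare the trend with your staining.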